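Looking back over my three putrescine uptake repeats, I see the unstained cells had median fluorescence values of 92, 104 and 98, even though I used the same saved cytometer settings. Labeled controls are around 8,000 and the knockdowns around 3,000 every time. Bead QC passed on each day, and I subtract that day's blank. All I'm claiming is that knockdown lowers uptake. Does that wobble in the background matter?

No, that wobble doesn't matter for your claim. Your blanks span 12 units, while the gap between control and knockdown is about 5,000. Subtracting the lowest or the highest blank leaves the knockdown at about 37% of control either way. Small shifts like this are normal with saved settings, because both autofluorescence and the instrument vary a little from day to day. With passing bead QC and a blank for each day, you've already handled it properly.

For the figure, plot the background-subtracted medians from all three repeats, with each day's control and knockdown joined by a line. If you want a statistical test, use a paired t test on the log-transformed values, counting each independent experiment as one replicate. Run it before normalizing the controls to 100%, and report the reduction, roughly 63%, with its confidence interval.

In the methods, a sentence such as "Median fluorescence was corrected by subtracting that of unstained cells acquired on the same day" covers it. There's no need to adjust the settings or repeat anything because of these blanks, so go ahead and write it up.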